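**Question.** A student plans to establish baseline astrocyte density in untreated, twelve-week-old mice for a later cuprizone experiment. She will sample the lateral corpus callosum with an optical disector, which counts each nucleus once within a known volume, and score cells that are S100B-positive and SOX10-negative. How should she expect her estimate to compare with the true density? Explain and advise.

**Model answer.** Double counting of cut nuclei is the standard concern, but the disector prevents it.

The weak point is equating a whole category with one recognisable property. If the category includes forms without that property, even flawless counting returns only a subset. Thus antithrombin, used to detect 3-O-sulfate on the sugar polymer heparan sulfate, responds to certain motifs and leaves much of the modification unreported.

Here S100B is the selective probe, and her estimate should be too low. In untreated lateral callosum, up to roughly two-fifths of GFAP-positive cells lack it. This is a maximum from sparse evidence, so it cannot serve as a correction factor. SOX10 exclusion removes false positives but restores none of these cells.

She should choose her marker by its coverage in this subregion, under both conditions, without relying on S100B's good performance at the midline. She should co-stain untreated and cuprizone sections for GFAP, S100B, SOX10 and DAPI, then divide each marker's SOX10-negative count by the number of SOX10-negative cells bearing either. These fractions are upper bounds. She should adopt the marker that scores consistently high, probably GFAP, consider validating ALDH1L1 as a broader alternative, and report marker-positive astrocytes.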